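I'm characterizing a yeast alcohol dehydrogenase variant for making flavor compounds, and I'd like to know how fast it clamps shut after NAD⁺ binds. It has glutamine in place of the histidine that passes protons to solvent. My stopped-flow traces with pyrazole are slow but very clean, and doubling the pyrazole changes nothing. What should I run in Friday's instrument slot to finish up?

That missing histidine matters, because pyrazole must shed a proton after binding. This first-order step could now set your rate at any pyrazole concentration.

Spend Friday comparing pyrazole with trifluoroethanol (no adduct) and caprate (already ionized). Follow tryptophan quenching in variant and wild type, varying NAD⁺ and each trap. Assuming closure comes first, its constants cannot depend on the trap, so a pyrazole-only slowdown points to pyrazole chemistry. Estimate closure by globally fitting the fastest trap's curves, remembering that it too may be partly limiting. If all three agree, keep your original assay.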